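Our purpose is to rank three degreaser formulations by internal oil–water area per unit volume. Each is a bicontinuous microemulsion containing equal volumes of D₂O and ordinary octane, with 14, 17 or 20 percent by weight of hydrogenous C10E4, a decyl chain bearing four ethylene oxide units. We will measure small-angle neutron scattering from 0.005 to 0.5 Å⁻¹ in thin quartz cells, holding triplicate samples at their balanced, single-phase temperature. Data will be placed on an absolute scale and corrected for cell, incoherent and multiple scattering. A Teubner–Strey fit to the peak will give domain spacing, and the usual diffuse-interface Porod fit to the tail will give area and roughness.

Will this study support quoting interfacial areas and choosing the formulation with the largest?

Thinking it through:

With D₂O against ordinary octane and hydrogenous surfactant, the neutrons see essentially one step in scattering length density. Water sits near 6.4, octane and the decyl tails near −0.5, and the dry headgroups near 0.6, all in units of 10⁻⁶ Å⁻². The film therefore adds little separate shell contrast, and headgroup hydration mostly blurs the step, which is what the diffuse-interface fit describes.

That step does lie slightly to the water side of the true oil boundary, so we might be measuring a different area. Displacing a surface changes its area to first order through mean curvature, but equal volumes at the balanced temperature make that nearly zero. The remainder scales as the square of displacement over curvature radius. Taking 5 Å and 50 Å gives about one percent, which we can neglect.

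Next we need a usable tail beyond the peak. The surfactant volume fractions are roughly 0.13, 0.16 and 0.19. With a molecular volume near 580 Å³ and a headgroup area near 54 Å², we get about 0.012, 0.015 and 0.018 Å⁻¹ of interface, slightly less after allowing for surfactant dissolved in the octane. Those imply repeat distances of roughly 250 to 170 Å and peaks around 0.025 to 0.04 Å⁻¹. We therefore have room from about 0.1 to 0.25 Å⁻¹ to separate area from roughness.

Could the hydrogen background swamp that window? Porod's law gives around 4 cm⁻¹ at 0.1 Å⁻¹ and a few tenths at 0.2 Å⁻¹ before damping, against an incoherent level somewhat below 1 cm⁻¹. Data extending to 0.5 Å⁻¹ will constrain that level, while thin cells and the planned correction deal with multiple scattering. Neighbouring formulations should differ by about 20 percent, well above the likely fitting scatter, and calibration error is shared by all three.

Yes, we can be confident that the study will support quoting areas and choosing the largest, most likely the 20 percent formulation. It should proceed as designed.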